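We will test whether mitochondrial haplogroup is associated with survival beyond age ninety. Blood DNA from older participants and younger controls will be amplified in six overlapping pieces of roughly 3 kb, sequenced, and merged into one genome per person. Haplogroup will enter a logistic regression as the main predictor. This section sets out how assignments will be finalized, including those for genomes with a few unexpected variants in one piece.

Whenever one piece conflicts with the assigned haplogroup, we will return to stock DNA and sequence both that entire piece and a segment carrying lineage markers from the other five, alongside a blank. The conflicting piece is usually at fault, but it can be the only one from the right participant. Repeating it alone would then confirm its variants and leave the wrong predictor in the regression.

Before retesting, we will inspect the raw overlap reads for disagreement at lineage markers, which points to different templates. Agreement will not excuse a genome from retesting, because overlaps may contain no markers. The frequency of misleading majorities is unsettled, so we will not substitute an assumed error rate for these checks.

If the conflict vanishes and the majority is confirmed, we will replace the piece. If both results reproduce, we will evaluate the variants as possible private mutations. If fresh reads contradict the majority, we will resequence the whole genome, and only the new assignment will enter the model.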